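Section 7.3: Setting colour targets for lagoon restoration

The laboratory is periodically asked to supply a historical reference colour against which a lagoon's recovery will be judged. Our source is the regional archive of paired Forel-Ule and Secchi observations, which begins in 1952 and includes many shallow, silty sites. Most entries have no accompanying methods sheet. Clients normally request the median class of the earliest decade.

The scale comprises two sets, Forel (1-11) and Ule (12-21), and older surveys may have silently used only the first.

1. Count each year's readings of 12 or more at Secchi depths of roughly 2 m or less, because clear water rarely tests the ceiling.
2. Compare this with the year's turbid sample count multiplied by the comparable share reaching 12 in full-scale years. Almost none against many expected suggests capping, even if undocumented.
3. Exclude capped periods whole and take the reference from years with consistent Ule use. Otherwise the target may be falsely green.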